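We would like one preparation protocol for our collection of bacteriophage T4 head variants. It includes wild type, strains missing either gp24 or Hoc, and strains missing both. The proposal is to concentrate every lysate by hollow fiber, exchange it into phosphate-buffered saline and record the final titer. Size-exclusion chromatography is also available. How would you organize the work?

Let each strain's recovery decide its protocol. During this kind of processing, T4 mutants missing both proteins lose more infectivity than the other tested variants. Those keeping one protein are less affected, though it isn't clear which are spared altogether, so include them too.

A final titer cannot show the loss, because shrinking the volume masks it. You need the fraction recovered, which is (titer out × volume out)/(titer in × volume in).

Before processing any whole stock, give small aliquots four treatments alongside wild type: no handling, at least 100-fold dilution in the final buffer, hollow fiber at production settings, and size exclusion. Keep duration and temperature equal, and plaque inputs and outputs in replicate on one day. The first two treatments reveal losses from waiting or from the buffer, which changing equipment would not address.

For size exclusion, use Sepharose 4B after centrifugation and 0.22 µm filtration. This produces infectious double-mutant stocks, but dilutes them and is not known to save more phage.

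Keep hollow fiber for every strain that repeatedly recovers well, and assign the others to the column wherever it measures better.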